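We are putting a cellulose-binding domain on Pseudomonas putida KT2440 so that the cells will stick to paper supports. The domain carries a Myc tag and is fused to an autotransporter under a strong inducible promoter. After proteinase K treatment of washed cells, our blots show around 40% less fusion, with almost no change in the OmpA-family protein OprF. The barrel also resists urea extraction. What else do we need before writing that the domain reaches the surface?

You chiefly need to learn how much digestion happened inside those cells. An overproduced fusion can disturb the outer membrane and admit protease. In E. coli, OmpA can look nearly untouched while close to half of a soluble periplasmic protein disappears, which would cover your entire decrease. Urea resistance only shows that the barrel is inserted.

Divide an induced culture into mock and digested portions. Start with 100 µg/ml proteinase K for 30 minutes at 37 °C, then stop with PMSF. Blot both for Myc, OprF and a soluble periplasmic protein such as SurA. Across replicates, calculate treated/mock for the fusion (F) and soluble marker (S).

Similar values leave exposure unproven. If F is clearly smaller, 1 − F/S gives a rough, unvalidated estimate that assumes equal internal losses. If S is low, stay qualitative and reduce induction. Confirm by staining unpermeabilized cells beside displayed and periplasmic controls.

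The evidence behind this warning is limited and comes from E. coli, so compare OprF with your marker yourself, and check that the marker is digestible in lysed P. putida.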